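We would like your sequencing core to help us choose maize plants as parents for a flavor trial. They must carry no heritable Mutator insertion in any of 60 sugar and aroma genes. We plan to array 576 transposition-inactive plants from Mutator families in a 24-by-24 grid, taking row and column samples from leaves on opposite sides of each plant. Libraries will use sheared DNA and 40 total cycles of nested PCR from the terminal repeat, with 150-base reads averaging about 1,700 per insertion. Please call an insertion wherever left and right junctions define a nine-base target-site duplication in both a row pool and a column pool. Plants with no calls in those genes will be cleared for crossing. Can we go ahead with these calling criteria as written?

Clearing a plant depends on the absence of a call, so the important question is how a real insertion could go unreported.

An inherited insertion should be present in both leaves, so sampling opposite sides loses nothing. Somatic insertions and new events after sampling should be rare with transposition inactive. Pool dilution is also tolerable: a heterozygous insertion occupies one of 24 × 2 = 48 copies of its locus, and an average of 1,700 reads is ample for junctions that amplify normally.

Siblings sharing an insertion will light up several rows and columns. That creates ambiguous intersections, but excluding all of them only costs some clean plants.

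The weaker step is recovering both ends. Each junction must prime, survive 40 cycles and map independently. A divergent or truncated terminal repeat, a very GC-rich flank or repetitive sequence could remove one side, and high average depth does not rescue that. Mutator can also cause adjacent deletions that remove one copy of the duplication. Such alleles remain heritable after activity stops and may well disrupt the gene.

These failures would recur in both the row and the column pool. A carrier could thus show a strong, correctly mapped junction in both, fail the nine-base rule and be cleared. The rule is good evidence that an insertion exists, but failing it is weak evidence that none does.

The criteria should therefore not be used as written for clearance. Keep them for confirmed calls, but withhold any plant implicated by even one junction in the 60 genes, supported by several independent shear points above background. A convincing signal in only one pool should put that row or column on hold. Release held plants only after individual testing with gene-specific and Mutator primers, since a wild-type band alone cannot exclude a heterozygote.

Most insertions will probably show both junctions. The number missed here is unknown, but confidence is high that this change is worthwhile, as it needs no additional sequencing.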